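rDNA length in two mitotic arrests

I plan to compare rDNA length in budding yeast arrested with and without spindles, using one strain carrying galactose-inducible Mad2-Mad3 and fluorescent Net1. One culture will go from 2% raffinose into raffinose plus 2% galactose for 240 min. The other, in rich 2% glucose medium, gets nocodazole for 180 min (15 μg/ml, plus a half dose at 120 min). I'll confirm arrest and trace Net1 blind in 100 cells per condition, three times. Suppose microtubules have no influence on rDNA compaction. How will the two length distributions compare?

Both treatments should hold cells before anaphase through the spindle checkpoint, so my first thought is that the lengths should match. But I need to check what else differs while the cells wait.

I'll start with timing. Taking rough doubling times of 90 minutes in rich glucose and 150 to 180 in raffinose with galactose, the treatments last about two cycles and one and a half cycles respectively. Allowing for induction, most cells should arrest in both, with typical waits of roughly two hours. The nocodazole top-up and arrest check make slippage a minor concern. The extra hour on the clock probably matters little by itself.

The carbon source worries me more. Arrested cells keep growing, and two hours allows roughly a 2.5-fold mass increase at the glucose rate, against about 1.6-fold at the slower rate. Growth tapers during arrest, but the imbalance remains. Net1 marks the very locus that responds to growth conditions: glucose supports more rRNA transcription and a larger nucleolus, while poorer nutrition favors compact rDNA. The mitotic loop can also extend as the nucleus and its envelope expand. Even a 1.5-fold volume difference corresponds to about 15% in linear size, or several tenths of a micrometre on a loop a few micrometres long. That scaling is only a rough guide, but such a shift would be detectable with these measurements and could pass for a spindle effect.

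So I would not expect matching distributions, even with microtubules irrelevant. I expect overlap, with the glucose and nocodazole cells most likely shifted toward longer rDNA, by an amount that needs measuring. To isolate microtubules, I would grow one raffinose culture, induce Mad2-Mad3 with galactose, and split it into nocodazole and DMSO for the same duration, checking spindle loss and cell size. Under the supposition, those two distributions should coincide.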